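What is in the things you throw away? Microbiologists measure bacterial films by staining them violet, soaking the dye out in ethanol and reading the liquid's colour. Some treated films retain extra dye, so a true increase goes out with the vial.

Immunologists who culture mouse gut overnight face a related hazard. Its fingerlike villi fall into the broth, sometimes carrying all the detectable response to a stimulus, and the tissue left behind seems inert. Both procedures discard a portion that differs from the portion measured.

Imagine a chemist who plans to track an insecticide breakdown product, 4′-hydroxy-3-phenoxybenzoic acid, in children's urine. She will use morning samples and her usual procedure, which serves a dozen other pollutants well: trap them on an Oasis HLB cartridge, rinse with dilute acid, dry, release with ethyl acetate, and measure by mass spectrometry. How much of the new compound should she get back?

She will see only what the cartridge catches and then surrenders, and that varies between molecules. Her used cartridge resembles the violet vial, and her rinses the broth. Anything remaining in either makes the children's exposure look smaller.

For this phenolic acid, as it happens, she should expect only about a tenth, possibly because the rest stays bound. Another cartridge, Bond Elut Plexa, returns virtually all of it, yet can lose most of a polar, uncharged compound that HLB handles well.

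She should therefore try both with every pollutant on her list. Alongside blanks, she should add known amounts to three portions of pooled urine before extraction and three afterwards. The ratio of their signals gives the recovery, which she needs before choosing a cartridge and setting her quality-control concentrations.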